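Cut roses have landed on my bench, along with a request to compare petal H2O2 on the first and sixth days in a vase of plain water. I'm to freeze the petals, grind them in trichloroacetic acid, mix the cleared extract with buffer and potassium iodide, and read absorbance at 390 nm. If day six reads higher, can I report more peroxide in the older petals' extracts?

My absorbance comes from peroxide oxidizing iodide to triiodide in the cuvette. Iodide becomes a concern when living plants receive it as a scavenger. Superoxide staining then strengthens in repeatedly dosed Arabidopsis petals (just one dye, assessed visually), while other labs see it fade in pathogen-exposed or ROS-overproducing mutant roots. In such work I'd check both species.

These roses stand in water, and iodide touches only dead extract, with no superoxide dye involved. I'll run the normal blanks and standard curve and report H2O2 per gram of fresh weight for each day.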